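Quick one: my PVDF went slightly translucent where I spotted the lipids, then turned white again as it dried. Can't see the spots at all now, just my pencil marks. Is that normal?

Yes, that's normal. The solvent fills the pores of the PVDF and makes it translucent, and the white returns as it evaporates. The lipid stays behind, but there is far too little to see, so your pencil marks are all you should expect.

Let the membrane finish drying for about an hour in the dark, and clip a corner so that you know its orientation. Then, unless blocking first already works well for you, put it straight into fresh 3% fatty-acid-free BSA in PBST containing your protein for 1.5 hours at room temperature, since a separate blocking step can weaken the signal. Don't give it the usual methanol pre-wet now that the lipids are on, because that can spread them or wash them off. Dry PVDF tends to float at first, so use enough buffer to cover it, rock it gently and keep it wet from then on.

When you image it, take a white-light picture without moving the membrane, so that you can line up any signal with your pencil marks.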